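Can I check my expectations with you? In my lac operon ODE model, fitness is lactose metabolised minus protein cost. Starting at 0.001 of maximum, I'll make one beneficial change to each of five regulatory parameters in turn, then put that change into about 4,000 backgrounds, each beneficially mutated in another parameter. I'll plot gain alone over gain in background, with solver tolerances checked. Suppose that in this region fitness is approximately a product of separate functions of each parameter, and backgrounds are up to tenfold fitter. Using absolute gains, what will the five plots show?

I'll start with what the product form implies. Call the starting fitness W, and let the test change multiply it by r and the background change by B. The gain alone is W(r − 1), while the gain in the background is BW(r − 1). Their ratio is therefore 1/B. For example, a doubling takes 0.001 to 0.002, gaining 0.001, but takes a tenfold fitter background from 0.01 to 0.02, gaining 0.01.

I wonder whether using only one test change per parameter could make the pattern peculiar to that value. But r cancels, so a 10% improvement and a tenfold improvement give the same curve. The chosen value would matter only if it carried the model outside the region where the product approximation holds.

Could saturation or protein cost do that? The best backgrounds reach only 0.01 of maximum, and even a tenfold test improvement brings them to 0.1. It would take roughly a hundredfold improvement to hit the ceiling. Subtracting cost can break a product form in general, but your assumption applies to net fitness, so that departure is already small here. Residual interactions could show up for very weak test changes, but they would need to alter the gain severalfold to obscure a tenfold trend.

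So I expect all five plots to show approximately the same decreasing curve. Plotted against background fitness, gain alone over gain in background will be near 1 at 0.001, 0.5 at 0.002, 0.2 at 0.005 and 0.1 at 0.01. That is a hyperbola on linear axes, or a line of slope −1 on log-log axes. Each change gives a larger absolute gain in fitter backgrounds, with no diminishing returns. This reflects multiplicative scaling, so using log fitness gains would flatten all five plots to about 1.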